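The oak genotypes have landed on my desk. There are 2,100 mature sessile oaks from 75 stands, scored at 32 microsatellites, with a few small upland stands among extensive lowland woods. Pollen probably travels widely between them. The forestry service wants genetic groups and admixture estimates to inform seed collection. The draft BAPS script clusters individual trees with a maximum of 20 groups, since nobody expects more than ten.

Twenty sounds generous, but that setting does two jobs. It caps the answer, and it limits how finely the trees are divided when the search begins. A small upland population that differs only slightly could start inside a large lowland cluster and never get out. Rerunning could simply reproduce the omission, so I need a separate yardstick.

First, I will cluster the 75 stands as whole units, which is a much easier search. Ten runs with a maximum of 30 is a reasonable start.

Second, I will write down the best log marginal likelihood (logML). That solution is itself a valid partition of trees, and the score is calculated analytically, so it compares directly with tree-level scores provided I keep the trees, loci and likelihood model unchanged. With a uniform prior, exp(logML_A − logML_B) gives the posterior odds of A over B.

Third, I will run replicated searches on individual trees. If their best falls short of the stand score, they have missed the optimum, however well they agree.

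Fourth, I will lift the maximum to 100, 300, 500 and 800, scripting the jobs across our computers. Those values rest on thin evidence from BAPS 5, so my own scores must decide where I finish. I can stop once logML has at least matched the stand score and further increases bring no gain. Levelling off underneath it does not count.

Fifth, if our installation accepts an initial partition, I will launch a tree-level search from the best stand solution, which may succeed with a modest maximum.

Finally, I will keep the highest scorer, see whether the two routes place the same trees together, and only then estimate admixture. My report will list every maximum and the scores for both stands and trees. A better partition could still exist, and I must check that any small cluster is more than one family before recommending it as a seed source.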